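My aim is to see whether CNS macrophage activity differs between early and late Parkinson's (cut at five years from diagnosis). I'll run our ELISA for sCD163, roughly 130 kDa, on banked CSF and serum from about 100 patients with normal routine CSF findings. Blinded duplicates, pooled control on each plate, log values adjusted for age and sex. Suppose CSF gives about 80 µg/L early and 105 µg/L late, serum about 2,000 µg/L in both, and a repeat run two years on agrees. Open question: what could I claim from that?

CSF sCD163 is the sum of local shedding and entry from blood. Equal serum concentrations do not automatically cancel the second term, because the blood–CSF barrier could be leakier in late disease. Its size can be estimated, however. A 130 kDa protein should cross roughly as IgG does, with a normal CSF-to-serum ratio of about 0.002 to 0.004. Serum at 2,000 µg/L would then supply roughly 4 to 8 µg/L, a tenth or less of either reading. Explaining the extra 25 µg/L would require the ratio to rise by 0.0125, to roughly four to seven times normal. That would conspicuously raise CSF total protein, contrary to the normal routine findings. A subtle barrier change could contribute only a few µg/L.

The groups might also differ in time spent in the freezer, which a pooled plate control would not correct. But storage would have to lower one group by about a quarter relative to the other, and agreement after two further years argues against drift on that scale. The repeat supports analytical stability, although it is not replication in new patients.

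Provided the adjusted confidence interval excludes no difference, the supportable claim is that CSF sCD163 is about 30% higher in late than in early Parkinson's (105 versus 80 µg/L), with no corresponding serum difference. Roughly 90% or more is of intrathecal origin, so the result is reasonably read as evidence of greater CD163-shedding macrophage activity within the CNS in later disease. The marker does not distinguish more cells from more shedding per cell, or perivascular and meningeal macrophages from CD163-positive microglia. The finding should be worded as an association with disease duration, since the comparison is between patients and does not show that this activity drives progression.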